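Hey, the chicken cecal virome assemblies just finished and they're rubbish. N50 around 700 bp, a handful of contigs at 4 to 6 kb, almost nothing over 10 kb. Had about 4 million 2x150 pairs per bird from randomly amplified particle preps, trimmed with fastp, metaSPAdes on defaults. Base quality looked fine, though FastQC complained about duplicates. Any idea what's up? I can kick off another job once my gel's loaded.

It sounds like amplification bias. Those 4 to 6 kb contigs are probably small ssDNA viruses, mostly Microviridae, soaking up reads and leaving everything else with thin, spiky coverage. If you used tagged primers, leftover tags could also be breaking the assembly, since default fastp can miss them.

For the next job, take two birds, remove any tag from both ends with cutadapt, deduplicate with fastp --dedup, and normalize with bbnorm.sh target=50 min=2. Then run spades.py --sc -k 21,33,55,77 in place of --meta, as single-cell mode is designed for uneven coverage.

Alongside it, map the original reads to your current contigs and to chicken and PhiX. If a few small contigs take most reads, that confirms the skew. Lots of chicken, or bacterial rRNA hits in ViromeQC, would point to poor enrichment, so filter those reads and tighten the nuclease step next time. Run geNomad and CheckV too, as your short contigs may be complete genomes.

If things improve, run the rest, try coassembling by group, and use unnormalized reads for abundance. Judge by total viral sequence in contigs over 10 kb rather than N50. If only a few hundred thousand unique pairs remain, deeper sequencing won't help much, and I'd remake libraries from unamplified extract with a low-input kit.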